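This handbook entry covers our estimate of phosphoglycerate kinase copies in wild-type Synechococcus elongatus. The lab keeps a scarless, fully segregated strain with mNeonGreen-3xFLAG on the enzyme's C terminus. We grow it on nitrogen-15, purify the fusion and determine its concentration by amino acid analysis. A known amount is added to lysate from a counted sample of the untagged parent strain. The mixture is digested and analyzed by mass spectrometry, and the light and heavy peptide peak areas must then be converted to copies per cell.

A result hastily doubled to allow for the tag would be twice too high. That adjustment belongs to counts made in tagged cells. In S. elongatus, a C-terminal mNeonGreen-3xFLAG fusion tends to be about half as abundant as the native protein, so such counts are provisionally divided by 0.5. The evidence for that default is limited, and comparing tagged and wild-type lysates tests it.

Here the counted cells are the untagged parent. The fusion is only a standard added in a known amount, so its abundance in the strain that made it never enters the calculation. Use ordinary isotope dilution.

1. Grow about four independent parent cultures under the conditions of interest, and count the cells harvested from each. Errors in cell number pass directly into the answer.

2. Lyse thoroughly and check for intact cells, because the standard cannot account for enzyme that was never released.

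3. Confirm the standard's purity and isotope incorporation. Contaminating protein distorts its assigned concentration, and unlabeled standard adds to the light signal.

4. Add the standard before denaturation and digestion, so that both forms undergo the same handling losses.

5. Select several peptides unique to the enzyme and common to both forms. Exclude tag peptides and the native C-terminal peptide, which may lack an identical counterpart.

6. Multiply each light-to-heavy ratio by the moles of standard added to obtain moles of native enzyme. Check that the peptides agree before combining them, since an outlier may indicate interference or incomplete digestion.

7. Calculate copies per cell as moles of native enzyme multiplied by Avogadro's number, divided by the number of cells in the spiked sample.

8. Report the mean, the variation among cultures and the growth conditions. This is already the wild-type abundance, and it needs no tagging correction.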